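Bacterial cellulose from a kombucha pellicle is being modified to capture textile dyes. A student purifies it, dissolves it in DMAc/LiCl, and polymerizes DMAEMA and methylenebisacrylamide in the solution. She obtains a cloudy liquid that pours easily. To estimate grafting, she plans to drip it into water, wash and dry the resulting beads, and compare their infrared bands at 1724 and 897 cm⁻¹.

1. What does cloudiness with a crosslinker present suggest? It suggests PDMAEMA microgel, which her beads would trap permanently. This could produce most of their ester absorption.

2. What should precede the water? She should make a fivefold dilution with DMAc/LiCl, pellet the particles, typically near 30 µm, at 1,450 × g for ten minutes, and filter at 10–16 µm. She then precipitates the filtrate for measurement.

3. How large is the error for her cellulose? That is not established, so she should compare band ratios from separated and unseparated portions.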